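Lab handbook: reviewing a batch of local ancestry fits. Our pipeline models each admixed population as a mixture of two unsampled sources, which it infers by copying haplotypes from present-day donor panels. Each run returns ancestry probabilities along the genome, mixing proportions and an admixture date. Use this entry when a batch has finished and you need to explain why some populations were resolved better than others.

1. Assign segments to their likeliest ancestry to rebuild sources a and b. Exclude fits with an almost empty minor source, whose Fst means nothing.
2. Estimate Weir–Cockerham Fst (F) between sources and from each source to every panel p. Use per-site counts, since sample sizes vary, and divide summed numerators by summed denominators.
3. Average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels to obtain Rst. This step matters most, because the model separates sources through their donors. Source Fst alone may show no trend with accuracy.
4. From haploid probabilities X at G positions, calculate expected accuracy as [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. Expect optimism, especially with poor panels.
5. Where accuracy is low, low Rst suggests inadequate donors, while high Rst suggests old admixture or a tiny minor contribution.
6. Rank fits with comparable panels, because no cutoff exists. Date the lowest independently, since narrow intervals can mislead.

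Rst is a modest indicator with limited evidence behind it, so check it in simulations that withhold the true sources.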